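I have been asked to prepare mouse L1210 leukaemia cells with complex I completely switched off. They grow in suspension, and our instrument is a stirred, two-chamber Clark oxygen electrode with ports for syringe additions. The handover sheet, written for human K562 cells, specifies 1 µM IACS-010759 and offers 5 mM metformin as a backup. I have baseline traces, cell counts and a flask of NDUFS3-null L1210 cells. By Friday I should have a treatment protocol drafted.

The sheet tells me what someone used in K562. Mouse cells might need several times more IACS-010759, and measuring with an electrode does nothing to remove that difference. The species pattern is thinly supported, so I need an L1210 curve.

First I will find the FCCP concentration that gives peak respiration. Then I will pair drug and vehicle chambers at equal cell density, covering about 0.1 to 20 µM across runs. Each trace will go from baseline through inhibitor, oligomycin and FCCP to rotenone with antimycin A. I must keep oxygen from running out and wash thoroughly, since these inhibitors cling to chambers.

From each FCCP oxygen consumption rate I will subtract that chamber's final rate, then divide the drug value by the vehicle value. My working dose is the first in the ascending series where this fraction is essentially zero. Everything else depends on getting that number right.

Metformin enters slowly, so it needs 24 hours in the flask beforehand. At 5 mM it could flatten the baseline while leaving uncoupled capacity, which may take tens of millimolar to eliminate.

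Once I have the IACS dose, I will make a thousandfold stock for 0.1% DMSO and check for precipitate.

For specificity, parental and null cells get 72 hours of treatment or vehicle, with pyruvate and uridine. I will compute 100 × (1 − treated fold growth / vehicle fold growth) for each. Slowing of the null cells means off-target activity, and metformin may cause it even before blocking fully.

Last, I will check that permeabilized, treated cells still make ATP from succinate but no longer from pyruvate and malate. In supplemented high-glucose medium they should mostly survive and divide more slowly. Heavy caspase activation would send me back to the specificity question.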